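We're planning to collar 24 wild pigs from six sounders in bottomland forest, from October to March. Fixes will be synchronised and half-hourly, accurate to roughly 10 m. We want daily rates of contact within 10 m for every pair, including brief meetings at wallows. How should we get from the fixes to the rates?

Brief meetings call for filling in the gaps, but notice that your contact distance is no larger than your measurement error. Whenever noisy records are smoothed one at a time, each shifts in its own way, and a small shift can carry a close pair across a tight threshold. Pairs that are seldom close have little to lose, while those that are always close have plenty.

Expect interpolation, then, to reveal links between sounders. Within them, rates can fall, probably because separately fitted tracks drift apart. Those losses can exceed the gains, leaving you with an understated picture of contact among companions.

Fit a continuous-time model to each pig and predict on a shared one-minute grid. Collapse the results to half-hour windows, counting a window if any minute is close, so that extra time steps don't inflate the totals. Even that generous rule can lose observed contacts, so compare daily rates with the raw ones pair by pair, keeping within-sounder and between-sounder pairs separate. Repeat at 5 and 15 m. Use the predictions to find and locate rare meetings, and wherever they erase contacts between group-mates, publish both rates.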